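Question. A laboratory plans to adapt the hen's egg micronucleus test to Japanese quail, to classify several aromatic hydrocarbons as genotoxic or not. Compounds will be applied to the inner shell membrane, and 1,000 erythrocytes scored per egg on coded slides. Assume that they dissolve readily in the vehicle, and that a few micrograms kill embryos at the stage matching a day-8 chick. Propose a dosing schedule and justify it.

Model answer. The highest dose here will be fixed by survival, and at a very low level. Whenever an effect must be read in living subjects, a substance can escape detection by killing them before there is enough of it to produce that effect. Surviving quail might therefore have normal blood simply because they received so little, and a genotoxin would be classified as inactive.

This happens in hen's eggs, where benzo[a]pyrene is strongly toxic at about 0.03 mg/egg on day 8 and tests negative. On day 9, roughly ten times as much is tolerated, and it is positive. The reason for the tolerance is unknown and the evidence is slim, so a similar window in quail is only a possibility to check.

The laboratory should begin with one application at the day-8 equivalent, sample at the day-11 equivalent, and accept clear positives. In hens, a negative with strong toxicity below 1 mg/egg calls for a single day-9 dose, although that threshold may not transfer to a smaller egg. For negatives among these very toxic compounds, it should repeat range-finding at the day-9 equivalent, going beyond ten times the earlier limit, then test at least three doses without moving the sampling stage. Daily dosing has no demonstrated detection advantage even in hens. Benzo[a]pyrene should be run at both stages, and should turn positive at the later one if quail behave like chicks.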